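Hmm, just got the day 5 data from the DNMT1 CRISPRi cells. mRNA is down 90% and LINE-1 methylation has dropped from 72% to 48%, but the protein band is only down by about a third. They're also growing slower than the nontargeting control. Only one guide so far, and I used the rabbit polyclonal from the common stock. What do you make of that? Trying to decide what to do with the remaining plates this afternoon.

I think the knockdown is working and the blot is understating it. Losing a third of DNMT1 shouldn't cause that much demethylation, whereas the mRNA, LINE-1 and slow growth all fit strong depletion.

- Most likely, the polyclonal also sees something else. Check that the band is near 185 kDa, then try a knockout-validated monoclonal.
- The blot may be saturated. Run 100, 50, 25 and 12.5% control lysate beside the knockdown, and load less if the signal plateaus.
- Some protein may persist in cells that stopped dividing early, in which case a second antibody should agree with the first.

This afternoon, I'd harvest most of the plates with matched controls. Count the cells and freeze separate pellets for protein, DNA and RNA. Lyse the protein pellet in SDS and sonicate to recover chromatin-bound DNMT1.

Reseed one plate per condition at equal density for a day 8 harvest, adding coverslips so you can stain for cells that escaped knockdown. I wouldn't go much longer, because escapers will start taking over.

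Order two more guides today as well. Slow growth is expected with DNMT1 loss, but one guide can't exclude an off-target effect. If the new guides disappoint, three to five days of the DNMT1 inhibitor GSK3685032 at around 1 µM gives you an independent check.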